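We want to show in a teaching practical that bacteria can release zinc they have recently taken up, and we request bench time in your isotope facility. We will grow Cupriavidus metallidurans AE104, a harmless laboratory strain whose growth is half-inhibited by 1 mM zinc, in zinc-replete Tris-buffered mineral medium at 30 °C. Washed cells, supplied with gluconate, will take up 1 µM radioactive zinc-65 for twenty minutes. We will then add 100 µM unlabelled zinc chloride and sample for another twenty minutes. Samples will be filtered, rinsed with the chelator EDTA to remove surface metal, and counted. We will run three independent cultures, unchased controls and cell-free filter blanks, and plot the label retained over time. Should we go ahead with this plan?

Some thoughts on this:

Adding 100 µM zinc takes us to only a tenth of the concentration that halves growth, and for just twenty minutes, a small part of a generation. Poisoning and leakage are therefore unlikely to explain a fall in counts. AE104 lacks the plasmids that give its parent high metal resistance, but it keeps chromosomal exporters, including the ATPase ZntA. Zinc-replete cells supplied with gluconate should have both the machinery and the energy to release zinc.

We should consider whether the chase will actually lower the label inside. It dilutes the isotope about a hundredfold, but if the importers are far from saturation, total uptake will rise and radioactive zinc will keep entering. What matters then is how much the cells can hold. A replete cell contains roughly 70,000 zinc atoms, and suppose 10,000 come from our pulse. Even if the chase tripled the total, full exchange with medium that is one percent pulse zinc would leave only about 2,000 of those. Partial exchange should still give a visible decline. Starved cells might hold on to their label, but ours should have their binding sites largely filled already.

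Displacement from the cell surface could mimic export, except that the EDTA rinse removes that pool from chased and unchased samples alike. The cell-free blanks will reveal any label caught on the filters, including precipitate, although little should form at this concentration in Tris medium.

Counting should also be comfortable. Assuming a hundred million cells per filter, 10,000 atoms each comes to nearly 2 pmol, and a workable specific activity would give thousands of counts over a few minutes. That means an error of two or three percent, small beside a decline of even a quarter. Zinc-65 has a half-life of 244 days, so decay during the practical is negligible.

The students are very likely to see retained label fall after the chase relative to the unchased controls, so we should go ahead with the practical as written.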